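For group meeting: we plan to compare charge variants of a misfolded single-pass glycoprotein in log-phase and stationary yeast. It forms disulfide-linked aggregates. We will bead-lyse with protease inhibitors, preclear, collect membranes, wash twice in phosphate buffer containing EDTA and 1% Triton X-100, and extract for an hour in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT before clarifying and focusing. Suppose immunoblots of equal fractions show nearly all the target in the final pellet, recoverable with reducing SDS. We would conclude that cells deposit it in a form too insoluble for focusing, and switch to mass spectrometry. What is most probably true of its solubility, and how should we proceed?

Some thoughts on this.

The target could first leave with the preclear debris, and then with the Triton washes, which dissolve much of the membrane. If the blotted fractions include those, finding nearly everything in the final pellet makes such losses small. But that tells me where the protein ended up, and little about its state in the cell.

What happens to it on the way? Lysis without a thiol blocker allows extra disulfides to form, although 75 mM DTT in denaturant should reverse the accessible ones. The washes worry me more. Triton strips lipid and soluble neighbours from an already crosslinked protein, and centrifugation then packs the remnants together, with their transmembrane segments free to stick to each other. Urea and thiourea unfold soluble domains well, but CHAPS is comparatively poor at separating packed hydrophobic helices, whereas SDS is good at it. The preparation could therefore create exactly this pellet from material that was extractable while still in a bilayer. Recovery in reducing SDS also shows that the chains can be separated.

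I think the protein is probably aggregated in cells but still focusable, with the detergent washes a plausible cause of its resistance. I am only moderately sure of that mechanism, but confident that this blot cannot establish that cells deposited it in an unfocusable form.

I would postpone mass spectrometry, wash the membranes without Triton, and extract them directly in the urea, thiourea, CHAPS and DTT mixture. As the one check, I would process a Triton-washed half alongside for both growth phases and blot every fraction. If omitting Triton moves the target into the extract, I would go on to focusing with that preparation.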